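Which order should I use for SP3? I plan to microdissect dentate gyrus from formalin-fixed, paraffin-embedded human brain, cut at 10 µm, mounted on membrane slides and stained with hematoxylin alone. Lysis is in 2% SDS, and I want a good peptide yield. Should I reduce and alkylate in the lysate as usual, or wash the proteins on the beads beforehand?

**Best answer:** Stained tissue brings dye into the tube, and leftovers from one step can hinder the next, so it's a fair question. With H&E sections, adding DTT and iodoacetamide to the lysate can lose up to 80% of the peptides, whereas cleaning up first gives roughly normal yield.

That requires an interfering leftover, though, and the probable offender is eosin. Your sections receive only hematoxylin, and nuclear staining by itself doesn't cause this loss.

Keep your usual order. Reduce and alkylate in the lysate, bind to the beads at about 70% acetonitrile, wash, and digest with trypsin.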